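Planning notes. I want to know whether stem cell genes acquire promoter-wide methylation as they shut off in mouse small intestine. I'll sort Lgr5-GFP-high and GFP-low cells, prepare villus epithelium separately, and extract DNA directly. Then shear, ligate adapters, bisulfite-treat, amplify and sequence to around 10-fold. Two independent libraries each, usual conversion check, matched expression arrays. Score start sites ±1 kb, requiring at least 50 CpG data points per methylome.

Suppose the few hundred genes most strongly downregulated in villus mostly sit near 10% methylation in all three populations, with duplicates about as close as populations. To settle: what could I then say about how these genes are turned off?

The first consideration is whether this design could miss promoter-wide methylation. At the minimum of 50 CpG observations, a 10% estimate has a standard error of roughly four percentage points, somewhat more because calls on one read are correlated. CpG-rich promoters will usually supply hundreds of observations. A silencing gain to 50% or more would stand well clear of that noise, particularly across hundreds of genes. Duplicates lying about as close as populations therefore indicates that any shared change is small.

Averaging could conceal something local: five of 100 CpGs gaining 60 points would move a window only three points. That limits claims about individual sites, but the question concerns whole promoters. Crypt carryover is also an unlikely explanation, since it would have to dominate the villus preparation, which would largely erase the downregulation seen on the arrays.

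The supported conclusion is that most of these genes are turned down without acquiring promoter-wide DNA methylation, and their promoters remain largely unmethylated in villus. Loss of Wnt-driven transcription, altered enhancer activity or repressive chromatin are plausible mechanisms, but these data do not distinguish among them or exclude methylation changes at single sites or distal elements.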